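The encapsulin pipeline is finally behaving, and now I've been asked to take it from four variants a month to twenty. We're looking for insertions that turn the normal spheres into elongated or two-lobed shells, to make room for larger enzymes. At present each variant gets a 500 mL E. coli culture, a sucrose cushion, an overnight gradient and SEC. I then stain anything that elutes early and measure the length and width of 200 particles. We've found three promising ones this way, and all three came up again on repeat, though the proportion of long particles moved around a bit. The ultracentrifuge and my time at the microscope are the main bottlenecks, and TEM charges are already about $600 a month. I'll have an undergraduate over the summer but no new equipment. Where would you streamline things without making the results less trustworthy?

I'd screen all twenty at small scale and reserve the full prep for the best three or four.

1. Grow 25 to 50 mL cultures in parallel, treat the lysates with nuclease and clarify gently. Replace the ultracentrifuge steps with precipitation, starting around 8% PEG 8000 and 0.5 M NaCl.
2. Have the undergraduate run soluble and insoluble fractions on SDS-PAGE, then native agarose gels. Put assembled variants through SEC and rank them by the ratio of early peak to sphere peak.
3. Stain the top six to eight, since aggregates also elute early. Fifty particles is enough for triage: if 10% are long, you'll see at least one over 99% of the time.
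4. Keep the 200-particle measurements and independent repeat cultures for finalists. Collect fields in a fixed pattern and let the student measure them blind in Fiji, off the microscope clock. Score the junctions of two-lobed particles too, counting broad shared waists separately from two complete round outlines. Spheres stuck together also elute early and measure long, but offer no larger cavity.

First, check the junctions in your existing images of the three hits, as unclear ones may eventually need cryo-EM. Then run those hits, the parent and a couple of known negatives through the new screen as coded samples. If PEG loses or clumps the long shells, use a single cushion instead.

Since the long fraction varies, include the parent and one hit in every batch, fix induction and harvest conditions, and ignore small differences in rank. Image two random rejects each month as well, so you learn what the screen misses.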